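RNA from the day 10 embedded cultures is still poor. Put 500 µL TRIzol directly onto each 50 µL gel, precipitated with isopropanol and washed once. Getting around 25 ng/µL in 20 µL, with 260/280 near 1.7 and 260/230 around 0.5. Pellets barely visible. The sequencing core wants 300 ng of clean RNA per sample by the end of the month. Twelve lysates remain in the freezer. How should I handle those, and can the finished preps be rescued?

The finished preps are probably rescuable. Those ratios suggest phenol and guanidine carryover, so I'd use low-elution silica columns for both sets. Phenol inflates A260, however, so you may have less than the apparent 500 ng.

Try one lysate first. Thaw it, top up to 1 mL with TRIzol and homogenise until no gel remains. Spin at 12,000 g for ten minutes at 4 °C and transfer the supernatant. Add 200 µL chloroform, shake, stand for three minutes and spin for fifteen. Take the aqueous phase, staying well clear of the interphase, and repeat the chloroform extraction. Mix with an equal volume of 70% ethanol and load onto an RNeasy Micro or equivalent. Include DNase, an extra RPE wash and a dry spin, then elute in 14 µL.

Put the finished preps through an RNA cleanup column. Alternatively, reprecipitate overnight at −20 °C with 0.1 volume of 3 M sodium acetate, 2.5 volumes of ethanol and 15 µg GlycoBlue, then wash twice with 75% ethanol.

Quantify by Qubit and check integrity on a TapeStation or Bioanalyzer before processing the other eleven. If you fall short, ask the core about low-input libraries, which need far less than 300 ng. For future harvests, remove all medium and pool two or three gels, using at least ten volumes of TRIzol.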